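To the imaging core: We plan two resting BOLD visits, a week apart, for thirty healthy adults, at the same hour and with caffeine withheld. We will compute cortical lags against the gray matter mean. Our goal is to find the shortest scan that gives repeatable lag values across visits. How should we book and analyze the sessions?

Reply: Daily rhythms and coffee are the familiar concerns, and your schedule controls both.

Timing maps can deceive when places that respond slowly are taken to be places reached late. Cortical BOLD lags most likely owe more to local hemodynamic responses than to blood travel. Synchronous triggers and individual networks can show similar patterns, so global regression is unlikely to clear them. Results across labs are mixed, and anyone interpreting a lag's origin should check that.

Those local delays may well shape your maps. However, you ask only whether the measured value repeats, and the answer is the same whichever process produced it.

Book thirty minutes of rest per visit. Compute lags from the first 5, 10, 20 and 30 minutes with identical settings, and calculate between-visit intraclass correlations for each parcel. Fix your reliability target beforehand, and choose the shortest duration that meets it.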